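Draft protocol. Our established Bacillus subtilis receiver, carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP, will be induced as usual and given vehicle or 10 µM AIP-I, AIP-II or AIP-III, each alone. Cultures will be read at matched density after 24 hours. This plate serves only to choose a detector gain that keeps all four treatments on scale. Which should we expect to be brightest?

Comments. The obvious choice, cognate AIP-I, rests on behaviour in the native species, and a receptor installed elsewhere can respond in unexpected directions. Indeed, the native inhibitor AIP-III activates this receiver by an unknown mechanism, reaching roughly seven-tenths of the AIP-I response.

That would mislead someone classifying peptides, but it could upset a gain setting only by overtaking AIP-I. It falls short, and AIP-II sits below vehicle. Expect AIP-I to be brightest, and set up the reader in the ordinary way:

1. Select the AIP-I wells as the reference.
2. Adjust the gain to put them at about 80% of the detector's range.
3. Read the whole plate at that gain and record the setting.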